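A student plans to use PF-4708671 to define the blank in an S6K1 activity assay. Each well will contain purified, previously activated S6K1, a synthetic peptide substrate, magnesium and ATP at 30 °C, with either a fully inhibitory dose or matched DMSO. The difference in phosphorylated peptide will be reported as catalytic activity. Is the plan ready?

Everything lost on treatment will be assigned to one function. That exaggerates its role whenever the treatment also removes something else feeding the readout, as when a hydrolysis mutant of yeast's origin recognition complex loses DNA binding too.

In cells, PF-4708671 poses this problem. It blocks S6K1 but increases its Thr389 phosphorylation, while stress diminishes both. The accompanying fall in tubulin acetylation possibly reflects a lost non-catalytic role of the dephosphorylated protein.

These wells, however, contain no upstream kinase to modify Thr389, no compartments to move between, and no acetylation machinery. S6K1 can contribute to the signal only by transferring phosphate. The student should proceed as planned, subtracting the inhibited wells from the DMSO wells and reporting the difference as activity.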